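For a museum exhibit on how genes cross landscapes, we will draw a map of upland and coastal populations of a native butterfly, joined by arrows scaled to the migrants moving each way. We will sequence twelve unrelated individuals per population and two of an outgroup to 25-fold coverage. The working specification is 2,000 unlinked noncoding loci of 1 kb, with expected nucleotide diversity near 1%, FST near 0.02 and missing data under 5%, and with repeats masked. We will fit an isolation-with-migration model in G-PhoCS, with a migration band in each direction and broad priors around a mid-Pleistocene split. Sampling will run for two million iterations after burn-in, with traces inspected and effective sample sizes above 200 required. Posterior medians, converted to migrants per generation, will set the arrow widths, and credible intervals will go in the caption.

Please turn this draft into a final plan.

The sequencing design is sound. Coverage of 25-fold should give reliable genotypes, masking repeats limits false variation, and 1% diversity provides plenty of variable sites per locus. Neither missing data nor twelve individuals per population is likely to limit you.

My concern is what an FST of 0.02 leaves for the model to work with. Assuming a mutation rate near three per billion sites per generation, your diversity implies an effective size approaching a million. Such weak differentiation could then reflect an old split with several migrants or more per generation, or a split some tens of thousands of generations ago with none. If the split really is mid-Pleistocene, lineages will typically have moved between habitats many times before coalescing, erasing much of the evidence for direction. Total exchange may be constrained while its division between the two arrows depends on the priors and population sizes. Recombination within loci, which G-PhoCS ignores, could add spurious precision.

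Longer sampling would not supply that missing information, and effective sample sizes above 200 can be reached for a parameter that the data barely inform. I cannot be sure that direction is unrecoverable with 2,000 loci, but the medians will almost certainly differ, and visitors will read a thicker arrow as fact whatever the caption says.

Keep the sampling and fitting plan, but make the artwork conditional on a recovery test run before sequencing. Simulate a few datasets each under symmetric flow, fourfold asymmetry in each direction and recent isolation without flow, including recombination and matching your design, diversity and FST. Fit them with your intended settings. Draw separately scaled arrows only if those histories are distinguished and the real posterior supports a difference. Otherwise, join the populations with one unscaled band, captioned to say that they are close genetic relatives whose direction and rate of exchange remain unresolved.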